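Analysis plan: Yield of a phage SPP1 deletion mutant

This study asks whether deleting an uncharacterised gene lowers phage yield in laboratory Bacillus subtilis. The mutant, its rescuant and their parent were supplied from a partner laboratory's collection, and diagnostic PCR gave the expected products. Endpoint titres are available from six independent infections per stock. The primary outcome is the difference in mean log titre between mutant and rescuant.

We will estimate this difference with a 95% confidence interval, but attribution will depend on whole-genome sequencing of the three working stocks. Correct target alleles can coexist with a dozen or more protein-altering differences elsewhere, even in material from an established source. Replication cannot separate their effects from those of the deletion. Evidence on prevalence is limited and may not transfer to phages.

Reads will be mapped to a common reference and examined for substitutions, indels, large deletions, foreign sequence and edit boundaries. Unresolved regions will be declared. Each variant will be tabulated with its coding effect and frequency, defined as supporting reads divided by site depth.

If mutant and rescuant differ only by the deletion, we will assign any yield effect to it, including possible effects on neighbouring genes. Variants common to both will not prevent attribution. Unshared variants will trigger reconstruction from a single clone, followed by fresh sequencing and titration.

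Interim reports will give the measured difference and state that verification covered only the target, leaving other mutations possible.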